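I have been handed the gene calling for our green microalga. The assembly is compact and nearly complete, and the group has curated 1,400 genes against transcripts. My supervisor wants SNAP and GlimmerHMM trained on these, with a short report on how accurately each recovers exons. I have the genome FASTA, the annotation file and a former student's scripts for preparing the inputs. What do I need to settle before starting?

The easy thing would be to export the genes once, with the usual 1,000 bases on either side, and feed that file to both programs. The exons are the same however I cut them out. But the flanks train the intergenic model that candidate exons compete against, and their length can count for as much as the number of genes. Long flanks can cost SNAP up to about ten points of exon sensitivity and specificity, while GlimmerHMM tends to hold steady or gain a little. So I need a length for each program before I touch finer settings.

First I will lock away one chromosome's curated genes as a final test, and split the remainder into training and tuning genes.

Next I will export the same training genes with 250, 500 and 1,000 bases per side, shifting the exon coordinates and checking that every gene survives. Two programs and three exports make six models, each of which I will run across the chromosomes carrying the tuning genes.

I will score only from each curated start codon to its stop, since calls elsewhere could be real genes. An exon counts when both ends match. Correct exons over reference exons gives sensitivity, and correct exons over predicted exons gives specificity.

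The report concerns exons, so those scores decide. Whole-gene accuracy can sit still while exon accuracy falls. Each program keeps its own export unless one length suits both. If the scripts force a shared file, the program that reacts more to length gets its preference.

Finally, I will resample the training genes to see whether the ranking holds, because a point or two may be noise, and then score the reserved chromosome once. The evidence for short flanks is narrow and the cause untested, so our alga could behave differently. When we curate more genes, I will rerun the comparison.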